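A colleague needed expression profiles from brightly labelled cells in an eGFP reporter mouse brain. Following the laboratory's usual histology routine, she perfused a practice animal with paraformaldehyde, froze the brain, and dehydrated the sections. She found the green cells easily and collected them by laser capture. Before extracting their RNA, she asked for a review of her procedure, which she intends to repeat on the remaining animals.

The paraformaldehyde should go, because even moderate fixation reduces RNA yield and quality. Simply omitting it, however, usually leaves weak fluorescence. She should follow the buffered saline perfusion with 20% sucrose, then soak the unfixed brain in 30% sucrose overnight before freezing. Bright eGFP cells then stay distinguishable through ethanol and xylene, and an RNA integrity number above 8 is attainable. Experience with this preparation is limited, so she should check one thoroughly dried slide for signal and its leftover tissue for RNA quality before committing the other animals.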